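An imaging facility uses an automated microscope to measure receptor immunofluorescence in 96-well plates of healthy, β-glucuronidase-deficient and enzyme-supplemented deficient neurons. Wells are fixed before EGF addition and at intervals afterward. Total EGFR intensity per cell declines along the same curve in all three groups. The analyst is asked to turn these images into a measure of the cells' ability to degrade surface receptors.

Image a second receptor with a different entry route in all three neuronal groups, such as raft-dependent CAR, stimulated with canine adenovirus type 2 fiber knob.

For receptor r, background-subtracted intensity divided by baseline gives the fraction remaining, F(r). Ignoring synthesis, loss requires three successive events, so:

F(r) ≈ 1 − U(r) × L(r) × D(r).

Here U, L and D are the fractions completing uptake, lysosomal delivery and digestion. Each depends on the cargo, so F(EGFR) cannot determine F(CAR). CAR clearance can therefore fail and recover unseen. Biological evidence remains sparse, so compare each fraction across your groups.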